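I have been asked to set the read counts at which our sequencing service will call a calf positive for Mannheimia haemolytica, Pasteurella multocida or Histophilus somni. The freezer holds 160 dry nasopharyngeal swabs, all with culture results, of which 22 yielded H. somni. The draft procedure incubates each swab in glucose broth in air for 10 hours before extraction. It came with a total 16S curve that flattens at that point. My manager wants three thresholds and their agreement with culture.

A threshold can only work if positives have pulled away from negatives by harvest, so I need to settle the incubation first. The 16S curve cannot do that, because it mostly follows the dominant bacteria. M. haemolytica levels off around 8 hours, while P. multocida and H. somni may not peak until about 14. At 10 hours I could have severalfold fewer H. somni reads and wrongly blame the lack of CO₂. It can increase from swabs under these conditions, although the reason is unknown.

1. I will divide the swabs into timing, threshold and validation sets, with positives and negatives for every species in each.
2. Each timing swab goes into its own 14 mL of brain heart infusion with 1% glucose, stirred vigorously at 35°C under an air-permeable seal.
3. I will pellet 1 mL at 0, 8, 10, 12, 14 and 16 hours, extending the series if a target is still climbing.
4. I will run the three species assays and 16S qPCR. Equal DNA input gives each target's share of the DNA, so copies per milliliter would need correction for dilution and yield.
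5. I will plot each species by original culture status. Otherwise the H. somni negatives could bury its rise.
6. I will fix the harvest where the three are jointly highest in positives. I expect 14 hours, but support for that is slim, so my curves decide.
7. I will sequence the threshold set at that hour and choose a cutoff for each species, allowing for reads in culture-negative swabs.
8. I will lock those cutoffs and calculate sensitivity, specificity and kappa in the validation set. Reusing the threshold set would flatter them.

With so few H. somni positives, its confidence intervals will be wide. My report will also explain that these read counts cannot measure the calf's original bacterial load.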